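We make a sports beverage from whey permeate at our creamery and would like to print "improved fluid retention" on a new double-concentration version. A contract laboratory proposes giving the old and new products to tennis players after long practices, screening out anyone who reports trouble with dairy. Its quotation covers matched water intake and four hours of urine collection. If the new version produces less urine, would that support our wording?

Best answer: It would not be enough. Permeate solids are mostly lactose, and a large dose after strenuous exercise can be malabsorbed by players who pass that screening. They could urinate less yet lose more water overall through loose stools.

Have the laboratory weigh every bowel movement with each product. For each player, calculate net benefit = urine saved − extra stool water, allowing for any difference in sweat and respiratory losses. Take stool as 75–90% water unless samples are dried. The new version may still win, but your claim needs a benefit throughout that range.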